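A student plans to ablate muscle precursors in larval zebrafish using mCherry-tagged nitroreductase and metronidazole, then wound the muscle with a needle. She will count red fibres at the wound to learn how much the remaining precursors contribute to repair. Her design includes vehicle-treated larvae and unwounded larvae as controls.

**1. Why could her count mislead her despite both controls?**

Wounding after this ablation turns fibres red rapidly and transiently. Counting them inflates the precursor contribution by an unknown amount and makes ablation look weaker. The effect needs both ablation and a wound, so neither control shows it.

**2. Does a briefly red fibre show that a precursor survived?**

It does not. The fibre might have taken up protein released by dying cells, or it might have merged with a damaged precursor or its fragments. To assess survival, she should count intact red mononucleate precursors against vehicle larvae.

**3. What should she record and score?**

She should image the same somites in 3D at fixed settings before wounding, about two hours afterwards, and at one and two days. She should set aside fibres that were already red and tally early, fading ones separately. Because the exclusion's effect on accuracy is unknown, she should show counts with and without it. Her two-day score should be the fibres that gain lasting label after the first few hours.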